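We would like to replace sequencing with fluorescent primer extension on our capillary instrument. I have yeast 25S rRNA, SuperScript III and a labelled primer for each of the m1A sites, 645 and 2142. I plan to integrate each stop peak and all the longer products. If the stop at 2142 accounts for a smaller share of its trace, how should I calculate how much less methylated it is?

Those traces cannot give you that number. In sequencing data from this RNA and enzyme, 2142 gives much less signal than 645 although the two are equally methylated. The likely reason is that the enzyme more often passes 2142 and inserts the correct T. That discrepancy is known from sequencing, but your instrument sees even less of the signature, because cDNAs carrying a mismatch run with the other read-through products.

For each primer, divide the stop peak's area by the sum of that peak and all longer products. Treat this, to begin with, as a plausible floor for the methylated fraction.

If you need the comparison, purify 25S rRNA from each single methyltransferase knockout, so that each sample retains one site. Use part for primer extension, and digest the rest for LC-MS with an isotope-labelled standard. Compare the between-site ratio of stop fractions with the ratio of m1A per rRNA molecule. A gap beyond measurement error shows unequal detection.

With the traces alone, write "weaker stop at 2142" in your results.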